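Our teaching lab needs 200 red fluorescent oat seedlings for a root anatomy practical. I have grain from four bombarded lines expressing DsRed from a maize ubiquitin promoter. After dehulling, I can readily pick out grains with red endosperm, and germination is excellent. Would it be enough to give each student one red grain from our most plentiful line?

Try the lines out first, because a red endosperm does not guarantee a red root. In bombarded wheat, about a tenth of positive grains give dark seedlings even with a constitutive promoter, and some events give only dark ones. A Mendelian grain ratio is no safeguard. Whether oats with your construct behave similarly is uncertain, but a small germination test will tell you.

For each line, cut about 40 red grains and a dozen dark grains across the middle. Note the endosperm colour, sprout the embryo end in a labelled well, and inspect its root.

Among red grains that sprout, calculate the fraction p with red roots. You will need 200/p grains, plus a margin for germination and chance. Even a perfect 40 leaves a 95% upper failure limit near 3/40, or 7.5%. If p is zero, change lines, however plentiful the seed.

Sow from the best two lines and screen the roots before class. PCR on dark seedlings will show whether they carry an unexpressed transgene.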